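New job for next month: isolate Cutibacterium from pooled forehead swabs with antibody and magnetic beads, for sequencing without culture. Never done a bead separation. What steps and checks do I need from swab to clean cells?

I'd label the cells with antibody first, then capture them on secondary-coated beads. Your main difficulties will be low biomass and human DNA, so spend this month practising. Check that the antibody binds intact Cutibacterium, ideally several strains, but not Staphylococcus or Corynebacterium, then measure recovery from a known mixture.

Rub each forehead for 30 to 60 seconds with a flocked swab wetted in PBS with 0.1% Tween 80. Vortex into 1 ml, pool, strain at 40 micrometres and save a tenth as input. Pellet at 10,000 g for five minutes and resuspend in 0.5 ml PBS with 0.5% BSA and 0.05% Tween 20.

Start with 5 to 10 micrograms of antibody per ml for 30 minutes at 4 °C. Wash twice, since free antibody blocks the beads, then rotate for 30 minutes with about 25 microlitres of washed beads matched to the antibody's host species. Leave on the magnet for three minutes, save the supernatant, and wash three times, resuspending off the magnet. Change tubes for the last wash.

Extract directly from the beads with bead beating, because Cutibacterium resists lysis. Before sequencing, compare input, supernatant and captured fractions by qPCR for Cutibacterium, total 16S and human DNA. If human DNA dominates, add saponin and nuclease treatment before extraction.

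If other bacteria persist despite a specific antibody, they may be stuck to your cells. Try 0.25% trypsin-EDTA for 15 minutes at 37 °C between bead binding and the magnetic washes to cut protein attachments. Your antigen may be trypsin-sensitive, so compare purity and recovery with an untreated half.

Include a no-antibody control and a blank swab every time, as Cutibacterium is itself a common reagent and handling contaminant.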